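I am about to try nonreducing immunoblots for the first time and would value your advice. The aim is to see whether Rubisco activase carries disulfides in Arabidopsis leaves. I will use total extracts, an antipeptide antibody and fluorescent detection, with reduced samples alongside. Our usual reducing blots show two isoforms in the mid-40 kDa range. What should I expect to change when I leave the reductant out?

Expect two kinds of change. Any disulfide form of the larger isoform will run a little faster than its reduced form. That shift is real, and treating leaves with oxidant favors it.

You should also expect more signal around 50 kDa, where the Rubisco large subunit (RbcL) runs. It looks like a disulfide-linked complex because it is slower than activase and fades with reductant, but it is probably antibody sticking nonspecifically to RbcL. This happens on gelatin-blocked PVDF with fluorescent detection, so let paired lanes show whether your blocking method gives it too.

Make both samples from a single reductant-free extract, one with 2.1 M 2-mercaptoethanol and one with water in its place, and space them with blank lanes. Align the fluorescence with a total-protein stain, and provisionally mark anything on RbcL as background. Promote it to an activase complex only if an unreduced knockout with equal RbcL lacks it and separate evidence shows activase within it.

For your question, score the shift of the larger isoform, which stays readable below RbcL.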